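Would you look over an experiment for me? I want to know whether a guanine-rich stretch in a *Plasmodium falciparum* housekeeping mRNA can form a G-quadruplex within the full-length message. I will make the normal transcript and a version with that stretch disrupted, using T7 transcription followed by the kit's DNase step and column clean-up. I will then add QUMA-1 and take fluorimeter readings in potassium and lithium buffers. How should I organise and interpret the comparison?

The usual approach is to read QUMA-1 fluorescence as a report on RNA quadruplexes, and its flaw appears when the sample is a fixed parasite. In fixed *P. falciparum*, much of the signal looks nuclear and is DNase-sensitive, so whole-cell brightness overstates RNA and parallel nuclease slides are needed. Your samples will be purified transcripts, and your preparation already removes the template DNA. The usual reading is therefore sound, whatever causes the staining in parasites.

1. Make both transcripts as you describe, taking them through the same DNase step and clean-up.
2. Measure their concentrations and use equal amounts, so that a difference in brightness does not simply reflect a difference in loading.
3. Set up four combinations: normal RNA in potassium, normal RNA in lithium, disrupted RNA in potassium and disrupted RNA in lithium. Potassium supports quadruplex folding far better than lithium does.
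4. Handle the four alike, add the same amount of QUMA-1 to each, and read them at identical settings.
5. Compare the normal transcript in potassium with the same transcript in lithium. This tells you whether the fluorescence needs potassium.
6. Compare the normal and disrupted transcripts in potassium. This tells you whether it needs your guanine-rich stretch.

You are looking for much brighter fluorescence that depends on both the motif and potassium. If you see it, you can conclude that the stretch is able to form a quadruplex within the full-length RNA. If the four readings are similar, the assay gives no support for that conclusion.

Keep the claim to what the transcript can do in a tube, since this does not show that it is folded in the parasite. You have no need for the three-way digestion used on fixed cells. Go ahead as planned, and read motif- and potassium-dependent fluorescence as RNA quadruplex folding.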